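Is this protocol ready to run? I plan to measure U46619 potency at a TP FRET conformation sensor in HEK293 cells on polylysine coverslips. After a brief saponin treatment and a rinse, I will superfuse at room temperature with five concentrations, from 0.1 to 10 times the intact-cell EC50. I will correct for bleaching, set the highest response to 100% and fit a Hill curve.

Look at where the concentration range comes from. It was fixed in one state of the cell and will be applied in another. That assumes affinity belongs to the protein alone, whereas it can also depend on the protein's environment. A direct conformational readout removes amplification, but offers no protection against a change in binding itself.

Your change of state is the saponin step. If it raises the EC50 tenfold, your top dose will give only half the true maximum. Calling that 100% will make the agonist look more potent than it is and conceal much of the shift.

Prostanoid sensors can lose five- to tenfold potency on permeabilization, and in membrane fragments you should allow for 10- to 30-fold. Nobody knows why, and matching buffers does not prevent it. Not every lab sees this, so test it before the main run.

Apply a concentration A of ten times the intact EC50, then a saturating dose to the same coverslip. If the first response is a fraction f of the second, EC50 = A(1 − f)/f, assuming a Hill slope of one. Expect 0.91 with no shift and 0.50 with a tenfold one. Replace your series with eight half-log points from 0.3 to 1,000 times the intact EC50, solubility permitting, and normalize only after seeing plateaus in both treated and intact cells.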